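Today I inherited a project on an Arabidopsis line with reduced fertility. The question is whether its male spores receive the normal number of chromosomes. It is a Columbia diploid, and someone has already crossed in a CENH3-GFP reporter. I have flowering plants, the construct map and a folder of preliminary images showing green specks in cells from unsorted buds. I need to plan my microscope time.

The age of the cells will matter more than how many I score. Early ones are tempting because their walls are thin, but from meiocyte to mid-uninucleate spore they usually have a green speck of their own autofluorescence. I could easily call that a centromere.

I'll look up the promoter first. If it is WOX2, real labeling only arrives in late uninucleate spores, so a healthy younger spore might read one instead of five. Waiting until pollen mitosis brings doublets and then condensed nuclei. My target is therefore the enlarged, vacuolate cell whose lone nucleus is still decondensed.

Not every lab gets the same outcome, so session one goes to bud series from normal reporter plants and plain wild type, with the settings untouched between them. I want the age at which wild type is blank and reporter dots are crisp.

After that I'll stack whole nuclei, at least 100 in each of three replicates, and compare distributions with the normal diploid. Surplus dots would support gain. Shortfalls may be overlapping centromeres, so claiming loss will take meiosis II spreads and a search for tetrad micronuclei.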